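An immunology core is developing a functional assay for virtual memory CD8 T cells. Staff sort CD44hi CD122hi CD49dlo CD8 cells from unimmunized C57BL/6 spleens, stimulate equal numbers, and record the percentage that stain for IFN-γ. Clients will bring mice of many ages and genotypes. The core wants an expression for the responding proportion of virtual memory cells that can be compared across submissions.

The usual calculation divides IFN-γ+ cells by all sorted cells, but that denominator includes many Ly49+ CD8 regulatory T cells. Those expressing Helios make little or no IFN-γ or TNF, so they dilute the response.

Suppose a well holds N cells, of which a fraction f are Ly49+. Let p be the responding proportion of Ly49− virtual memory cells and q that of Ly49+ cells. The responders number N(1 − f)p + Nfq, so the assay reads:

P = (1 − f)p + fq.

When q is small, P is roughly (1 − f)p. If f were one third, the assay would read about a third too low. This bias does not cancel between submissions. The regulatory cells are most abundant in middle age and seem to manage without T-bet, whereas virtual memory cells need T-bet and go on accumulating. P can thus change while p stays constant.

Simply dividing by (1 − f) is unreliable, because Ly49+ Helios− cells, whose identity is unsettled, can make cytokines. Measure p directly by separating the populations before stimulation.

1. Include clone 14B11 against Ly49C/F/I/H on its own fluorochrome, with Ly49A and Ly49G2 for a more stringent sort.
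2. Narrow live, single CD3+ CD8β+ lymphocytes to CD44hi and then to CD122hi CD49dlo.
3. Set the Ly49 threshold between naive CD8 cells and positively stained NK cells, and sort both sides.
4. Log f and both populations' numbers per spleen for each donor. Request larger groups for ages above 20 months.
5. Stimulate the fractions separately, and report p as IFN-γ+ cells divided by live cells in the Ly49− well.
6. Verify in fixed aliquots that Helios is strongly enriched on the Ly49+ side. Foxp3 is uninformative here.

Evidence across labs is inconsistent, so compare p with q in your own pilot, and revalidate for other strains or germline knockouts.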